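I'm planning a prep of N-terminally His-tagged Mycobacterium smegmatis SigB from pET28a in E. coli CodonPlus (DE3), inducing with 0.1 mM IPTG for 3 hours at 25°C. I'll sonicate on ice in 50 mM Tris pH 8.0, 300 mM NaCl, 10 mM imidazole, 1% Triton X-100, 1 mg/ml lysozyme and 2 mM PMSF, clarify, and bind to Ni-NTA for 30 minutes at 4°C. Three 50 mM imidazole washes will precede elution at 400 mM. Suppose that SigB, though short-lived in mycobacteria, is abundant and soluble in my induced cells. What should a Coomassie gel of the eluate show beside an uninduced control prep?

A newly made SigB molecule finds itself in E. coli, away from the mycobacterial conditions that make it short-lived. Since it is abundant and soluble at harvest, synthesis has already outpaced any degradation. The remaining question is whether it survives the prep. At sonication it is diluted into cold buffer with PMSF, ATP-dependent proteases lose their energy supply, and CodonPlus, as a BL21 derivative, is deficient in Lon and OmpT. Most of the protein would have to disappear within an hour or two to lose the band, which is unlikely, although slight clipping is possible.

On the resin, its tag binds readily in 10 mM imidazole. The 50 mM washes may remove some, but an abundant His-tagged protein should largely remain until the 400 mM elution. It may bring along a little host RNA polymerase, but overexpressed SigB should greatly outnumber that partner.

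The induced eluate should show a dominant band at roughly 38–40 kDa, possibly running somewhat higher, as sigma factors often do. That band should be absent or much fainter in the equivalently loaded uninduced prep, where slight T7 leakiness may yield a trace. Both lanes may contain a few weak host bands.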